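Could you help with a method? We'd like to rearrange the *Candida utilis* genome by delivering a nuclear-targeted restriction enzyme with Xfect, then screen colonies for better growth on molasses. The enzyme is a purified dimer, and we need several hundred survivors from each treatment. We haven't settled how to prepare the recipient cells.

Whenever a folded protein must pass several layers, it's tempting to peel away the outermost on principle. That trades robustness for access you may already have, which is especially costly when you need survivors.

Spheroplasting could lose you colonies in just this way. Xfect takes even 465 kDa β-galactosidase into this yeast about equally with or without its wall, by an unidentified route, and a nuclear-targeted restriction enzyme can also enter and act.

Keep the cells whole, and concentrate on growth phase and buffer. Use early-log YPD cells at about 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0. This more than doubles delivered β-galactosidase activity over the standard PBS procedure, though your enzyme needs its own titration. Complex for 30 minutes, expose cells for an hour, wash with PBS, recover in YPD for 30 minutes at 30°C, and, if your enzyme is heat-activated, warm the cells before plating (about 90 minutes at 38°C for TaqI). Confirm nuclear delivery by looking for rearrangements at recognition sites.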